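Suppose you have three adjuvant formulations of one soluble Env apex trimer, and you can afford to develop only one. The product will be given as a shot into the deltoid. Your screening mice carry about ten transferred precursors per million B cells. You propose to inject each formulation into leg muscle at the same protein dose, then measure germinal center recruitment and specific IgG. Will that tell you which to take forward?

Think about when an injection into muscle misleads us. It happens when we ask whether a protein can prime at all and let a single route answer. ApexGT5 in Sigma adjuvant scarcely primes rare PCT64 cells intramuscularly, though that very dose works intraperitoneally. Anyone who called that protein inactive would be wrong.

Now look at where your product is going. It is going into the deltoid, so performance in muscle is exactly what you are selecting for. If a formulation fails there, you have a true negative for that regimen in this mouse model, whatever the reason. A fine splenic response after an abdominal injection would not make it a better choice for your purpose. And if you gave different candidates different routes, you could no longer separate formulation from delivery.

So run the screen as proposed. Inject all three intramuscularly, include adjuvant-only controls, and collect the same draining nodes and serum on the same day. Then advance the formulation that primes best.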